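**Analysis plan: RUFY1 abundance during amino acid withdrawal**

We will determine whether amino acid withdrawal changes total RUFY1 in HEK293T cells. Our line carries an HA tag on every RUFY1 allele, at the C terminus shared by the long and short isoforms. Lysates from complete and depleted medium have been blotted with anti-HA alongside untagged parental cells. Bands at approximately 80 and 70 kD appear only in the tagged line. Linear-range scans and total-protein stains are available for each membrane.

Both bands will be summed. Exclusion is needed when a band is unrelated to RUFY1, as with sc-398740 in HeLa, where the 70 kD signal withstands knockdown and only the 80 kD long isoform can be reported. Here, detection is through HA and the parental cells lack both bands, which ties each to the tagged gene.

For every lane, the two background-corrected intensities will be added and divided by the total-protein signal. Values will be scaled to the complete-medium average on their own membrane and reported as total RUFY1.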